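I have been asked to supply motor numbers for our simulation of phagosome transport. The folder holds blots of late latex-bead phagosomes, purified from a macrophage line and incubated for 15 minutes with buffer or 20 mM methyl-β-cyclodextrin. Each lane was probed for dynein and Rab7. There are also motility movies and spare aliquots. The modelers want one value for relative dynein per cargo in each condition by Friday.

A normalized band reports target retention divided by reference retention. That matters here because cholesterol extraction can strip about half the Rab7 and flotillin from these organelles while dynein stays attached. If I divide by Rab7, I could hand over 1/0.5 = 2, and the simulation would need feeble motors to explain the poor transport.

So I need a denominator that counts cargo. I will match aliquots by OD600 against a bead standard curve, rerun the blot within its linear range, and report treated over control for each protein separately. The dynein value is the model input.

I cannot infer that value from the movies either, since dynein can spread out and transport can fail with every motor present. I will trace dynein staining around at least 20 phagosomes per condition, blinded. A steady mean with a smaller standard deviation along the rim would tell the modelers to vary clustering.

Findings differ between labs, so I will confirm that our rim means agree with our blot before sending a number.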